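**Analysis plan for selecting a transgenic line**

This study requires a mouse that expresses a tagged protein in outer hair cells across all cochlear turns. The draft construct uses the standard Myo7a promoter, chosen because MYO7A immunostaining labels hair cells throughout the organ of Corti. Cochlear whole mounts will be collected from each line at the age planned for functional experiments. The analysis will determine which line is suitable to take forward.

The draft promoter will be replaced before any lines are made. It reflects the canonical isoform, so it is expected to be strong in inner hair cells, faint in apical outer hair cells and effectively silent in basal outer hair cells. Immunostaining conceals this by pooling isoforms, including one thought to begin farther downstream. Ranking founders would probably only select among lines with the same gap.

The revised construct will contain CAG, a loxP-flanked stop cassette, the tagged coding sequence and polyA, with Atoh1-Cre providing early activation. Because this choice rests on general practice, coverage will be measured directly.

Apical, middle and basal fields will be acquired under identical settings, with inner and outer hair cells analyzed separately. For each cell type and turn, coverage will equal tag-positive cells divided by all cells of that type. Relative expression will equal tag intensity divided by MYO6 intensity, which stays constant along the cochlea. A line will advance only if its outer hair cells express adequately in every turn, including the base. Inner hair cell brightness will not count toward acceptance.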